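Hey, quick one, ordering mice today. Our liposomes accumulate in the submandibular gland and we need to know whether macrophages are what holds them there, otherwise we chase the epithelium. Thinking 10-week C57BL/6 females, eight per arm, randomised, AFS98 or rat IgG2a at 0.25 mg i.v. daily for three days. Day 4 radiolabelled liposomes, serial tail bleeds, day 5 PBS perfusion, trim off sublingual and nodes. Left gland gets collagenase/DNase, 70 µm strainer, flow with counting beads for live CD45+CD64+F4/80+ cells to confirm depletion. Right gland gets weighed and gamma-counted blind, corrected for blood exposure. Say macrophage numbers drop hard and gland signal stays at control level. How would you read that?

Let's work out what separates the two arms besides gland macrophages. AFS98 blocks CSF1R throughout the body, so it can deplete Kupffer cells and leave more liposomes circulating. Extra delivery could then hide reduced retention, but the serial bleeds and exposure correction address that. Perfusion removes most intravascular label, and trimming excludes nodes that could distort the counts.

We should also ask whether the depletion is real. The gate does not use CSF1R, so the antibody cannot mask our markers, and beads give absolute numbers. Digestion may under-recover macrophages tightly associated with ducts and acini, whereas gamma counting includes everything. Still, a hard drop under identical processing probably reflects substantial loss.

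But loss of which macrophages? The CD64+F4/80+ gate pools them all, so it mostly reports the commonest kind. In the adult gland those are the CD11c+CD206− cells beside the epithelium, while a CD206+CD163+ minority lies near vessels and nerves. Liposomes arrive from the blood, so that minority is well placed to capture them. Three days of blockade removes only cells that need CSF1R signalling right now, and we have no grounds to assume both subsets are equally sensitive. If the perivascular cells persist, total numbers could collapse while the cells holding the label stay put, giving exactly this result. Labs differ on whether AFS98 spares those cells, for reasons that are unsettled, so we have to check on our own regimen.

I would read the result as showing only that the cells we removed are dispensable for retention, and would not yet turn to the epithelium. Order the mice, with two additions. Put CD11c and CD206 in the panel and compare absolute numbers of each subset per gland, since percentages shift when one subset disappears. Also fix a weighed piece of each left gland for F4/80 and CD163 staining, in case digestion misses survivors. If both subsets are largely gone and the signal holds, we look beyond macrophages. If CD206+ cells remain, they are our next suspect.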